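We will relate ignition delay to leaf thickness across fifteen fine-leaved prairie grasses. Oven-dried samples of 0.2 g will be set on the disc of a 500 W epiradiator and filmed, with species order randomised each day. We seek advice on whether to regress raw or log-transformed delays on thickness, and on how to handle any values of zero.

Review: Heater drift might seem the main threat, but daily randomisation keeps it from favouring any species.

The question about zeros matters more. If a process is forced to finish sooner than it can be timed, different underlying speeds all become one recorded value. No transformation can separate them afterwards.

These thin, dry leaves may be burning before the forceps have withdrawn. The regression would then be flattened, and thickness wrongly judged unimportant. Adding a constant before taking logarithms would only disguise the problem.

The applicants should change the exposure first, because fine grass can ignite instantly on a 500 W disc. I recommend holding it on 2-mm wire mesh about 1 cm higher, at 370–400 °C, where delays of around 1–4 s are expected. As support for these settings is limited, they should verify that the thinnest species ignites well after placement and that the thickest still flames. With the height fixed and no pile-up near zero, they can choose the transformation from the residuals.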